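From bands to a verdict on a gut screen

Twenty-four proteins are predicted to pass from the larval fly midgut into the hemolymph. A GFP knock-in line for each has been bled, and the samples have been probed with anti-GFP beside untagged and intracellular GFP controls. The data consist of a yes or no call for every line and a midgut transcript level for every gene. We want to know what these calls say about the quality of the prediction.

Blot at least five comparably tagged, known hemolymph proteins under identical conditions, and judge the candidates against their detection rate.

The reason follows from how a band arises. The native protein must circulate, which is true of a fraction p of candidates. Its fusion must then fold, be secreted, retain GFP and rise above background, with combined probability s. Once leakage and background bands are excluded, the expected count is

D = 24ps.

Reading D/24 as accuracy assumes s = 1, yet s can be one half or less. A perfect list seen half the time then looks like a half-correct list seen perfectly.

For established circulating proteins, p = 1. Detecting k of n therefore estimates s as k/n, provided they span the candidates' abundance, size and processing and blank controls stay counted. The false-negative rate is 1 − s, and the 95% Wilson interval for s is

[k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

Compare your count with 24s. Falling far short suggests false candidates or easier controls. Transcript levels cannot substitute for s, because they measure neither folding, secretion nor tag retention.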